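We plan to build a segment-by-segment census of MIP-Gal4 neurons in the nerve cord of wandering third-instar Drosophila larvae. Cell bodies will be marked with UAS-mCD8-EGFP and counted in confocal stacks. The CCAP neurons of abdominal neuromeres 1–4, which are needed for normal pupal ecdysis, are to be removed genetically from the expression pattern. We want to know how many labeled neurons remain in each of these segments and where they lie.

The census depends chiefly on the choice of suppressor. CCAP-Gal80 is the obvious candidate, but in these larvae it leaves some MIP-Gal4-driven EGFP in the neurons we need to omit, which could inflate the counts. Those neurons also make bursicon, and both Burs-Gal80 and Pburs-Gal80 suppress the reporter in them. We will use Pburs-Gal80.

1. We will raise MIP-Gal4, UAS-mCD8-EGFP larvae with and without Pburs-Gal80 under the same conditions, and dissect both groups at the wandering stage.

2. We will co-stain the nerve cords with anti-EGFP and anti-MIP in one batch. Both groups will be imaged with identical settings, sensitive enough to reveal dim cell bodies.

3. In the controls lacking Gal80, we will locate the CCAP neurons of neuromeres 1–4 and confirm that they carry both signals.

4. In the Pburs-Gal80 larvae, we will score each corresponding cell as excluded only if it is MIP-positive and EGFP-negative. A cell that cannot be found by its MIP signal will be recorded as unscorable. Each of the four neuromeres must pass separately.

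5. We will compare the remaining neurons with those of the controls to confirm that our targets retain EGFP.

6. We will record neuromeres 8–9 separately, because their CCAP/MIP neurons lack bursicon and may stay labeled. Should the census later require their removal, we will first try adding CCAP-Gal80 alongside Pburs-Gal80. That pairing is unproven and would go through the same staining.

7. If we add another developmental stage, we will repeat steps 1–5 at that stage before counting, since a larval check vouches only for larvae.

The reported counts and positions for neuromeres 1–4 will come from the Pburs-Gal80 genotype once it passes steps 4 and 5.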